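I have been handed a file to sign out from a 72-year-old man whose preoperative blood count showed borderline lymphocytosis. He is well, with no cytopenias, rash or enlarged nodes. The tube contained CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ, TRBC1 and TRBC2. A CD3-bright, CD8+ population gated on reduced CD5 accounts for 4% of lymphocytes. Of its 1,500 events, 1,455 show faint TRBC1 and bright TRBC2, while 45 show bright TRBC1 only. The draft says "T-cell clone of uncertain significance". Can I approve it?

The faint TRBC1 catches my eye first. If that were the only constant-region antibody in the tube, I would be wary, because benign samples commonly show spurious dim subsets and a dim peak cannot identify the isoform. But TRBC2 was in the same tube, and these cells stain brightly for it. I have a direct measurement of their isoform, so I can read the file in the normal way.

I start with the gate. I make sure γδ cells are excluded, since this test says nothing about them. The population was selected by CD8 and reduced CD5, so its uniform TRBC staining was not built into the selection. Its 1,500 events are well above the minimum of 200.

Next I plot TRBC1 against TRBC2. As with any run, I check that the background T cells form two clear groups. I expect TRBC2-to-TRBC1 ratios somewhere near 1.3 for CD4+ cells and 1.8 for CD8+ cells, and I use cutoffs verified on our own controls.

Then I do the arithmetic. Dividing 1,455 by 45 gives about 32. Restriction means a ratio above 5.7 or below 0.18, so this population is clearly TRBC2-restricted, with 97% using that isoform. I would add cytoplasmic staining if surface CD3 were weak or neither isoform stained convincingly. Both CD3 and TRBC2 are bright, so I do not need it.

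Finally I consider what the clone means. It is small and CD8+, as incidental clones usually are. Size alone would not settle the matter, but he also has no symptoms or findings suggesting a T-cell neoplasm.

With the routine checks complete, I will approve the draft as follows: "A TRBC2-restricted CD8+ population with reduced CD5 comprises 4% of lymphocytes. In this clinical context, it is consistent with a T-cell clone of uncertain significance." The faint TRBC1 signal requires no further assay.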